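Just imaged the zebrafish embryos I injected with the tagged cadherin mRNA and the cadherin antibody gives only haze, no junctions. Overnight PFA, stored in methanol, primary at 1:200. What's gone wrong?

My best bet is that overnight PFA has masked the epitope, with methanol storage the next suspect. Cadherin antibodies can be sensitive to either.

To rescue your stored embryos, rehydrate them and try antigen retrieval in 150 mM Tris-HCl, pH 9, at 70 °C for 15 minutes. For the next batch, fix in 4% PFA for two hours at room temperature, skip methanol and permeabilise with 0.5% Triton X-100. Block in 10% serum, try primary at 1:100, 1:200 and 1:500 overnight at 4 °C, and wash at least four times for 30 minutes. If dilution improves contrast, excess antibody was contributing to the haze.

The quickest way to separate staining from expression problems is to stain siblings for the tag, or image them live if it is fluorescent, since methanol can quench it. A junctional tag points to the cadherin antibody or fixation, so check that the antibody recognises your construct's species and works in whole mounts. If it was raised against a short peptide at the tagged end, the tag may prevent binding to the fusion, so try one against another region. No tag signal means checking mRNA integrity and trying an earlier stage. A cytoplasmic tag suggests overexpression or poor trafficking, so titrate down to around 50 to 100 pg.

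Include uninjected and secondary-only controls, plus beta-catenin to confirm that junctions are preserved. If the cadherin antibody still fails, use anti-tag staining to follow your construct.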